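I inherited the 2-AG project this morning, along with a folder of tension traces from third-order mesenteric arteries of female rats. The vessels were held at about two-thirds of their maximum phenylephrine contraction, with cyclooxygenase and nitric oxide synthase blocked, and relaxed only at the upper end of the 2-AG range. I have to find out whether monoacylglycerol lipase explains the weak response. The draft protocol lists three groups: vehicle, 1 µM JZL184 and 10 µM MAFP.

I should cut JZL184 to 300 nM and MAFP to 30 nM, and give each 40 minutes before any 2-AG goes in. The draft aims for complete inhibition, but my real ceiling is whatever the artery tolerates without relaxing to the inhibitor itself. Its amounts are about three and 300 times the levels above which that may start. A sagging contraction would look just like the answer I am hoping for, and topping up phenylephrine would merely hide it.

Will so little work? Both compounds attach covalently, so inactivated enzyme piles up during the wait. That should be enough to enhance relaxation, although I cannot claim a complete block.

The evidence for those cutoffs is slim, so my first rings will get only inhibitor or vehicle on top of their contraction, and I will watch for the length of a full curve. Any extra fading means diluting further. Then I can run 2-AG from 1 nM to 10 µM. If nothing shifts, I will extend the incubation or measure hydrolysis before considering more drug.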